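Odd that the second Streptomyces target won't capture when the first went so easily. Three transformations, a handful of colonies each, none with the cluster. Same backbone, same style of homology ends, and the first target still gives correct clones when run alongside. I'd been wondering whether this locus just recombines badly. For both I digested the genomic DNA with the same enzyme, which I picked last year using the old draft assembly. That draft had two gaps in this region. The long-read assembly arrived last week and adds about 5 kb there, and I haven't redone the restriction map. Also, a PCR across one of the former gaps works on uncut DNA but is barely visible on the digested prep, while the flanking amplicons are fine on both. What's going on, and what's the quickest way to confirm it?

Your enzyme almost certainly cuts inside the second cluster, in sequence missing from the old draft. That puts the two homology targets on separate fragments, so the vector cannot close around one piece. It also explains why only the gap amplicon is lost after digestion, with the faint band coming from a little uncut DNA. There's no reason yet to blame recombination at this locus.

The quickest confirmation is to search the long-read assembly for the enzyme's site, covering everything between your homology arms, including both former gaps. A site within the failing amplicon essentially settles it. For bench confirmation, amplify that product from uncut DNA, purify it, digest about 200 ng for an hour and run it beside an undigested sample. If it cuts despite no predicted site, sequence it, as the assembly may have a local error.

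For the next capture, I'd consider these in order:

- Choose an enzyme, or a pair, with no internal sites and cuts as close outside the arms as possible. Those with AT-rich sites, such as AseI, DraI or SspI, cut Streptomyces DNA rarely and are worth checking. If the cuts lie far away, consider moving the arms towards them.
- If no enzyme fits, cut the genomic DNA in vitro with Cas9 and a guide just outside each arm. This keeps your vector and provides nearby free ends, which favour recombination.
- Undigested, high molecular weight DNA is worth trying immediately, although you should expect fewer positives.
- If the cluster is now awkwardly large, capture it in two overlapping pieces and join them afterwards.

While you have the new assembly open, check that both arms are still unique, correctly oriented and outside the whole cluster. Before transforming, repeat the gap PCR on the new digest, where it should match uncut DNA. Then use 1 to 3 µg, keep the first target as your control, and screen for both junctions and the former gap.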